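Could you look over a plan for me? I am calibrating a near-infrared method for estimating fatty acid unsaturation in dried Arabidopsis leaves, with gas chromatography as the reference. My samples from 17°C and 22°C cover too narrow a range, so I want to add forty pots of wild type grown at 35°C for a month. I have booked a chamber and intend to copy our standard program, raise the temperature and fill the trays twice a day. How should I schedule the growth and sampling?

Change the humidity as well as the temperature. For a month at 35°C, your plants should have at least 80% relative humidity (RH). If your standard program holds about 60%, they are likely to stall or die, leaving you without the low end of your calibration. Filling the trays is unlikely to rescue them, because the probable trouble is that roots cannot deliver water as fast as hot, dry air removes it.

First, put a logger at rosette height and run the chamber hot with the lights on. If it cannot hold 80%, install a humidifier or use vented covers, then measure the temperature again. That threshold is a working figure that has not been carefully mapped, so pilot a few pots.

Second, match the drying power of the air for any new cool-grown plants. The vapor pressure deficit in kPa is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), where T is in °C. You get about 1.1 kPa both at 35°C with 80% RH and at 22°C with 60%.

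Third, start the seedlings at 17°C for seven days under continuous light of 120–150 µmol m⁻² s⁻¹. Transfer them, and keep the air humid every day until harvest. They should go on making leaves. If they stop, compare two humidities at 35°C before deciding that the temperature is too high.

Fourth, take expanded rosette leaves after 25–30 days. Leaves cut in the first week will not have finished adjusting and would extend your range less.

Finally, measure fatty acid methyl esters by gas chromatography. Use the double bond index, Σ(mol% × number of double bonds)/100, as your reference value. It runs from roughly 2.4 at 17°C to 1.5 at 36°C, so your new samples should lie toward the bottom. Include the growth humidity when you describe the calibration set.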